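Blots for stress markers are meant to reveal whether a cell's stress response is switched on. They catch a sudden, strong insult, yet can look normal in mutant cells under mild, permanent stress, possibly because feedback quiets the markers. In general, a system that has had time to adjust can look untroubled.

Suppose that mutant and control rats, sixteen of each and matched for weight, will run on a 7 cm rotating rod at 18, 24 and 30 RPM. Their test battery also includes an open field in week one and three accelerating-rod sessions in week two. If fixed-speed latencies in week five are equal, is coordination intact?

The cases match in pattern, though not necessarily in mechanism.

| Part | Cells | Rats |
|---|---|---|
| Underlying problem | Mild stress | Possible poor coordination |
| Chance to adjust | Prolonged stress | Week-two sessions |
| Reassuring reading | Normal blot | Normal latency |

Impaired rats may profit more from identical practice, closing the gap and passing as healthy. Limited evidence in mice suggests that a few accelerating sessions can conceal a deficit across demanding fixed speeds. For rats, this is a suspicion to test.

Report equal latencies as a result in previously trained animals, with compensation not excluded. Then run naive littermates at the same age, or give the experienced rats an unfamiliar task, such as a rapidly reversing rod, alongside the familiar one. A deficit found only in naive rats or on the new task would suggest masking. Normal performance there would support intact coordination.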